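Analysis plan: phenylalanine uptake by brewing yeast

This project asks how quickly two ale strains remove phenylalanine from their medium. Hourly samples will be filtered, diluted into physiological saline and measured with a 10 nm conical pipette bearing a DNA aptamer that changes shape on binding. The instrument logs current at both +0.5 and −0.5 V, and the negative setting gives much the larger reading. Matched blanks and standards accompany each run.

Concentrations will come from the smaller current, at +0.5 V, by comparing its fractional change from the blank with the standards. It should rise if the aptamer layer expands and fall if it contracts.

Switching alters the layer's charge density and, probably, how easily ions cross it. These influences push the smaller current the same way but pull the larger current in opposite directions, so the larger reading could stay level while the yeast consume phenylalanine. Since support comes from other aptamers, we will first confirm the pattern by plotting our standards at both voltages.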